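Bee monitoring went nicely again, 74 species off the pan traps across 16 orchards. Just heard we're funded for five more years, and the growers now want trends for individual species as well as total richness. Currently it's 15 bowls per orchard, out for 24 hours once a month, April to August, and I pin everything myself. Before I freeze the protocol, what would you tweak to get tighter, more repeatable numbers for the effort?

I'd keep the 16 orchards, 15 bowls and 24 hours, and put any extra effort into timing. Many spring bees fly for only four to six weeks, so monthly sampling can hit their peak one year and miss it the next. Add two rounds to make spring sampling fortnightly, and anchor the start to bloom stage or degree days. That should help more than extra bowls, and you can still compare the nearest dates with earlier years.

Then fix the conditions. Use permanently marked positions, five bowls each of blue, yellow and white if that matches your current mix, and the same height, paint and unscented detergent. Renew bowls annually because they fade. Sample on dry, calm, mostly sunny days above about 15°C, covering all orchards within a few days. Record how many bowls survive, recent mowing and spraying, and a quick flower score, since bowls often catch less when bloom is heavy.

Before promising species trends, run a power simulation on your existing counts. Probably only the commonest 10 to 20 species will support them, and five years will reveal only large changes. Agree that shortlist with the growers now, and report the rest in groups, such as ground and cavity nesters. Analyse counts with a negative binomial mixed model allowing for orchard, year, season and effort, and standardise richness by sample coverage.

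Bowls undersample bumble bees and some other important fruit pollinators. If those matter to the growers, add two ten minute netting walks per orchard during bloom and analyse them separately.

You can recover the time at the bench. Pin vouchers and difficult groups, count the unmistakable species without mounting them, and store those in ethanol or the freezer by sample. Record sexes separately, since a flush of males can inflate a count, and keep a reference collection with a fixed name list so that your improving identification skills don't show up as a trend.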